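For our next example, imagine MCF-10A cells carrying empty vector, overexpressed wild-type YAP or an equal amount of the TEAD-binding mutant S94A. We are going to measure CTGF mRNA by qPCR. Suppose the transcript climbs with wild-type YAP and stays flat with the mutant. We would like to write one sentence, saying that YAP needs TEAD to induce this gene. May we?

Look first at which gene is being measured, because that settles it. With IL6 or mammospheres in these cells, you would be misled: S94A, which also associates less with serum response factor, induces neither, yet TEAD depletion increases both under wild-type YAP. That is why a new phenotype calls for a knockdown.

Our gene is CTGF, and for CTGF in this system the mutant and TEAD knockdown agree. We are also claiming only that TEAD is needed, which allows other factors to contribute. So take the usual reading and write the sentence.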